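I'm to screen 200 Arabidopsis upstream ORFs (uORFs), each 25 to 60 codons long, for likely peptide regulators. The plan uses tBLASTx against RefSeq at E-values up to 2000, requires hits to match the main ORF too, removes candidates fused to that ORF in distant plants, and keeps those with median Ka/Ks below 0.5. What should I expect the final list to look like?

That enormous E-value invites worry about chance hits, but requiring a main ORF match should keep those down.

I'm less comfortable with the removal step, which passes final judgement on a single property. Such rules are drawn from typical examples. Real cases of another sort fail together, and the survivors then seem to confirm the rule. The pocket-finding program FTMap has this problem: its cutoff from soluble proteins rejects real drug pockets in membrane receptors, probably because other sites compete for its simulated probes.

My typical example is a uORF that is always separate, and my awkward pockets are regulators whose genes also make fused splice variants. So I expect a list that is too short and too tidy, suggesting that regulators hardly ever fuse simply because I removed those that do.

How much fusion to tolerate has to come from known regulators. The S-adenosylmethionine decarboxylase uORF is fused in as much as a quarter or so of homologous transcripts, across distant lineages, so a scattered minority can't prove misannotation. I'll calculate each candidate's fused fraction from at least ten transcripts and set aside those at 0.3 or above, checking that the established families still pass. Anything just underneath stays unresolved and goes into a reporter, native leader against a frameshifted uORF with its start and stop preserved.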